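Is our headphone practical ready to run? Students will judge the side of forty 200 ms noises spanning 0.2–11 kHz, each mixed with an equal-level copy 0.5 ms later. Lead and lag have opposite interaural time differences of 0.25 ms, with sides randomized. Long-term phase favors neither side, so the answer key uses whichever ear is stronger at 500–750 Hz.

Your key rests on a small slice of a rippled spectrum. When a sound combines with a delayed version of itself, a dip at one ear can create an impressive local imbalance that other frequencies contradict.

Here the lead-side ear has a notch near 670 Hz, inside your slice, so the key will name the lag. Students will mostly report the lead and be marked wrong.

Level differences that swap sides across the spectrum, as yours do, appear to give little net pull. Meanwhile the overlap favors the lead despite its neutral phase, probably because timing is weighted most during rises in each band's envelope. Change the expected answer to the leading side before you run, and treat it as a majority tendency. If you also want a lag demonstration, add trials with the delay set to 0.25 ms, equal to the time difference, where the lag-side ear is never weaker.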